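A biochemist who sees more free DNA on a gel after adding a ligand will assume that a protein has let go of its binding site. But the ligand may merely stop protein and DNA from precipitating together. Two routes feed one band, and only separate accounting reveals how much each supplies.

**Exercise**

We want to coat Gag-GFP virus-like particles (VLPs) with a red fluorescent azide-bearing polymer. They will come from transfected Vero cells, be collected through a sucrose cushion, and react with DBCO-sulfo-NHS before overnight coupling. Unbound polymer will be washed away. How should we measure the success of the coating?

**Solution**

Here too a signal has several possible sources, so attributing it to one inflates that one's share. Retained red fluorescence resembles the band, and polymer on co-purified extracellular vesicles is the second route. Poorly coated VLPs could pass inspection.

Coming from one cell doesn't guarantee similar reactivity. In HEK293 material, this chemistry can put nearly all of a dye on vesicles and detectably mark just 5% or so of VLPs. Suspect the same with this host and polymer, and check it. Treat mock-transfection vesicles identically, at the preparation's concentration of GFP-negative particles, and see whether they reproduce its red signal. Then image both colours, and report success as the percentage of green particles that are also red.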